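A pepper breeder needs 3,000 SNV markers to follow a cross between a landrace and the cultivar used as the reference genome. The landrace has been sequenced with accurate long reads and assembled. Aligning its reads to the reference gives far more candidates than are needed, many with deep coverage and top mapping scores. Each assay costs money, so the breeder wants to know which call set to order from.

A useful marker must be a real difference, so consider how candidates arise.

Every landrace read comes either from shared sequence or from sequence the reference lacks. The second kind has no correct location. If one related repeat fits much better than the others, however, it can receive mapping quality 60. Its mismatches become clustered SNVs, which deeper sequencing reinforces. A confident-region mask cannot prevent this, because it selects destinations regardless of origins.

With T true calls and M such artifacts, precision P is at most T/(T+M). When M approaches T, about half the candidates are false, and F1 = 2PR/(P+R) suffers despite high recall R. This can outweigh the penalty of polyploidy.

Better repeat matching cannot supply missing sequence, and might place these reads more firmly. That explanation is unproven, but expect Winnowmap2 to trail minimap2 here while equalling it in humans. Evidence is sparse, so score both against assembly-derived variants.

It follows that removing those reads should remove M. Simulate 10-fold and 30-fold landrace reads, keep those originating mostly in one-to-one regions, and compare calls with and without filtering. If precision recovers, order only minimap2 candidates that the assembly also supports.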